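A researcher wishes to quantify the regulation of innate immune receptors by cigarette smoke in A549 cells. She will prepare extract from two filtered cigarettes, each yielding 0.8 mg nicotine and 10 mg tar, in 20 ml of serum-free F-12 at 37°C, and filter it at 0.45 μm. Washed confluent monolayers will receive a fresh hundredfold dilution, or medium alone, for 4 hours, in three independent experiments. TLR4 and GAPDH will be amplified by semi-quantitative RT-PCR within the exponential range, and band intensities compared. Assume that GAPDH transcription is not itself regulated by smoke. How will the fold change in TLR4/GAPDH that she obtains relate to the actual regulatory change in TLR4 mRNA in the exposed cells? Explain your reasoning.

The path begins with the smoke. Two cigarettes supply a nominal 1.6 mg of nicotine and 20 mg of tar to 20 ml, so the hundredfold dilution contains roughly 0.8 μg/ml nicotine (5 μM) and 10 μg/ml tar if capture is complete. Incomplete trapping, evaporation and filtration will lower these amounts. Such losses alter the stimulus, but do not distort the measurement of whatever response occurs.

At the monolayer, toxicity could mimic regulation if dying cells degraded TLR4 mRNA faster than GAPDH mRNA. This would require substantial injury, because simply losing cells removes both transcripts together. The dose is only about one cigarette per litre, applied for four hours to confluent A549 cells, which have strong antioxidant defences. Appreciable death is unlikely even without serum, and the medium-only control shares the washing and serum withdrawal.

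The two transcripts then pass through extraction and reverse transcription together. Differences in overall recovery cancel in their ratio, while transcript-specific efficiencies cancel between treated and control samples. Little smoke material should survive medium removal and RNA purification. GAPDH transcription is stipulated to be unchanged, and its long-lived message is unlikely to shift much through decay in four hours of mild exposure. Within the exponential range, product is proportional to starting template, so constant differences in amplification and staining between the two amplicons also cancel, provided the bands are not saturated.

The measured TLR4/GAPDH fold change should therefore approximate the true fold change in TLR4 mRNA, with no substantial bias expected in either direction. A halving of the message should give a ratio near 0.5 relative to control, within the modest precision of densitometry. This represents mRNA abundance at four hours, combining any changes in synthesis and decay.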